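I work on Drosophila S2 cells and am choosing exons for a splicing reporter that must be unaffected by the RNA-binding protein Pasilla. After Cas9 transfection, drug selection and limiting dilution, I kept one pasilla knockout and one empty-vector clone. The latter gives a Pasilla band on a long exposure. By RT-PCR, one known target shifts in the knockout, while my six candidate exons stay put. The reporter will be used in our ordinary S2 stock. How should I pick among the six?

The long exposure needed to see Pasilla in your empty-vector clone deserves attention. It might reflect a weak antibody, but that clone could also contain much less protein than the stock where your reporter will run. A very sensitive target could still shift, while an exon that responds only at higher doses would look independent. How often selection yields such clones is unknown, so measure yours before picking.

1. Load stock S2 lysate at 100%, 50%, 25% and 12.5% beside both clones. Use a total protein stain and unsaturated signals to estimate the control's relative level.
2. If it falls well short, screen more empty-vector clones for one resembling the stock.
3. Measure included/(included + skipped) for all six candidates and several known targets in stock, control and knockout cells.
4. Deplete Pasilla acutely in the stock with double-stranded RNA, confirm the loss, and repeat the measurement.

Choose an exon that holds steady throughout while the known targets move. If a candidate differs between the stock and both clones, set it aside unless restoring Pasilla to the stock level shows that dosage is not responsible.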